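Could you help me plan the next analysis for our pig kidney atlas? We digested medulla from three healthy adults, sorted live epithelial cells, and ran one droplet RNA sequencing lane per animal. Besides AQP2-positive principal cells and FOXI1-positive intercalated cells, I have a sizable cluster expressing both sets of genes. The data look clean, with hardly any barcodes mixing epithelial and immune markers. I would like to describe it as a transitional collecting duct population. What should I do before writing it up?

A droplet barcode labels whatever arrives together, including neighbors whose junctions survived digestion. In epithelia, this can raise estimated doublet rates to around 30% despite sorting, far beyond the loading table. Your two cell types touch along the duct. Immune cells are not joined to them by tight junctions, so the scarcity of those mixtures offers little reassurance.

Begin by clustering each pig on its own. Score cell cycle and retain any dividing population marked by genes such as MKI67, since it can also show high counts and mixed markers.

Then make the central comparison. Take mean normalized expression for principal cells and for intercalated cells, and average the two with equal weight. Correlate your candidate's mean with this artificial pair and with each parent. A mixture correlation of 0.99 or more that beats both parents favors doublets.

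Ask three more questions. Are UMI and gene counts higher than in both parents? Does the candidate lack genes distinguishing it from both? Do DoubletFinder calls gather there with a 20% expected rate, pN = 0.25, and pK selected by a sweep for each pig? When all four tests agree, exclude the cluster and report it as putative doublets. Retain it if its counts look like single cells or it has its own markers.

Also report the implied overall doublet rate, which is the mixed fraction divided by twice the product of the parent fractions. It assumes random pairing and runs high when partners pair preferentially or the mixed cluster is large. If it is extreme, examine dissociation, ambient RNA, and possible real cells within the cluster.

Afterward, combine the cleaned pigs and screen again at 10% for smaller doublet clusters. See whether the population returns with another digestion protocol and fits available lineage tracing.

These cutoffs are practical choices, and true transitional cells could coexist with attached pairs. Before using that name, stain sections for both programs with a membrane marker and find them within one cell boundary.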